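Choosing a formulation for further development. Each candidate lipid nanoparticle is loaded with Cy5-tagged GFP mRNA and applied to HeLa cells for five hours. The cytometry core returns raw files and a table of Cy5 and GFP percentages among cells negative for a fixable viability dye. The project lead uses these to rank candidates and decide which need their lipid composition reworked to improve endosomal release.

These percentages come from whichever cells the dye lets through. Particles can injure cells, leaving them loaded but barely expressing, and eFluor 450 may miss roughly half of those. A harsh formulation can then look like one with poor release.

1. Back-gate Cy5-positive, GFP-negative singlets onto scatter beside untreated cells, because injured cells shift to lower forward scatter.
2. Confirm injury in unfixed aliquots with propidium iodide (5 µg/mL) and titrated Annexin V, which catch nearly all such cells. Stain in calcium-containing binding buffer for 15–30 minutes at room temperature in darkness, dilute with buffer and acquire unwashed.
3. Compare your dye with these stains on treated cells, because evidence for the mismatch covers only one dye, dilution and cell line.
4. Rank expression within stain-negative, main-population cells, since silent, injured cells dilute the percentage.
5. List both populations' frequencies, counts, uptake and expression at each dose and time, so toxicity stays visible.
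6. Consider reworking release only where healthy cells hold cargo without expressing it, since otherwise you may fix the wrong problem.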